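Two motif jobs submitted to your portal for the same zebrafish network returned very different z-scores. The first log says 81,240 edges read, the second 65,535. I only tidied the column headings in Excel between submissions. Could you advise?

Your second file was almost certainly truncated by being saved in the old Excel 97-2003 (.xls) format. That holds 65,536 rows, which is exactly one header plus the 65,535 edges in your log. You lost 15,705 edges, about 19% of the network, so discard the second set of z-scores. Edge lists are often sorted by source gene, so the cut may have removed some regulators' targets entirely, changing both the motif counts and the randomized networks.

To confirm, open the original in a text editor and go to line 65,536, which should match the last edge in the second file. Converting the shortened file to .xlsx or CSV won't bring the missing rows back.

Make a fresh copy of the original, edit the headings in the text editor, keeping the same delimiter and column order, and resubmit with the first job's settings. Check that the log says 81,240 edges read. If you only wanted tidier labels, you can simply keep the first job's results, since heading names don't affect the calculation.

If you prefer Excel, import the original into a new .xlsx workbook through Data, From Text/CSV, set the gene columns to Text, and export as CSV or tab-delimited text. The Text setting matters because Excel can silently turn zebrafish symbols such as sept2 or march5 into dates. Count the lines before uploading, using your editor or `wc -l`. You should have 81,241 including the header.

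The new z-scores will probably be close to the first job's, though not identical unless the random seed is the same. If they still differ substantially with all edges read, compare the motif counts for the real network. Different counts point to swapped source and target columns, altered identifiers or a changed direction setting, while matching counts point to the randomization. Check its settings, and if those match too, compare at least four seeds and increase the edge swaps if they disagree, since successive random networks can be too alike to give stable z-scores. If nothing explains it, send portal support both job IDs, logs and input files.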